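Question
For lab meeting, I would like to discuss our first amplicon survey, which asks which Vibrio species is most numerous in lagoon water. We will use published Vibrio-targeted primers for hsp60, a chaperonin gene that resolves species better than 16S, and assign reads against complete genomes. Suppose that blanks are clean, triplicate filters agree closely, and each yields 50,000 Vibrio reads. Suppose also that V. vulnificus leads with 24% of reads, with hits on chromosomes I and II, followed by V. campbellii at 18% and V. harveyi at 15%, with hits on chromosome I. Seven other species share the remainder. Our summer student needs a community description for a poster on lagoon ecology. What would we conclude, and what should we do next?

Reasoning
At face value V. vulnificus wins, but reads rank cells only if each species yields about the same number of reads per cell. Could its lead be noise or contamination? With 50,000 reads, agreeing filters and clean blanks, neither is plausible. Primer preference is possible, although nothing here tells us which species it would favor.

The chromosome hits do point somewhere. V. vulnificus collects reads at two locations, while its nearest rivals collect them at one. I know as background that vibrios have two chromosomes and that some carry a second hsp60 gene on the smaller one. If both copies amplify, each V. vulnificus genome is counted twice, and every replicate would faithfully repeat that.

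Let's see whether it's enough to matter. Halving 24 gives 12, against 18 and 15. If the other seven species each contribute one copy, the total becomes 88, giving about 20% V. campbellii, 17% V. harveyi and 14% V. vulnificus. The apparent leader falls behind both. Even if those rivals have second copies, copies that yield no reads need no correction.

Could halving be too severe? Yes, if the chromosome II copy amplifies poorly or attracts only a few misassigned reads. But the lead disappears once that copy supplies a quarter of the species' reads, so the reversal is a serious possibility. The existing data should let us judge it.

Would counting only chromosome I then give us the ranking? It would remove the extra locus, but leave primer preference and differences in DNA recovery untouched. A template that multiplies just 1% more per cycle gains about 35% over thirty cycles, which exceeds the gap between 18 and 15. So I expect V. vulnificus to be overstated, perhaps about twofold, but neither halving nor recounting tells us which species really leads.

For that we need reads per cell. Next I'd mix equal counted numbers of cells of the ten species and take them through the same filtration, extraction, PCR and assignment, summing both copies within a species. Each species' read share divided by its cell share gives its efficiency. We divide the lagoon shares by those efficiencies and rescale to 100%. I'd also run an uneven mixture to see whether the correction recovers known proportions, and name a leader only if its margin exceeds the remaining error.

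For now, the student can write: "We detected ten Vibrio species, none contributing a majority of reads. V. vulnificus gave the most reads, but these came from two gene copies and probably overstate its share of cells. Which species is most numerous remains unresolved pending calibration."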